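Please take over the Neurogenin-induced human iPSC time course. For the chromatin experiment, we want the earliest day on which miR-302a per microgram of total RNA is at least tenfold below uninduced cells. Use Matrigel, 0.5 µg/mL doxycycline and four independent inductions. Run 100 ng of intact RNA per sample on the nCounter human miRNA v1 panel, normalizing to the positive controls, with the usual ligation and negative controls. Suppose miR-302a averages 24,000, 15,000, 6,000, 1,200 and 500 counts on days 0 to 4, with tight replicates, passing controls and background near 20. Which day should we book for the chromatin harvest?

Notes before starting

The cutoff is a tenth of 24,000, so 2,400 counts. Day 2 is only fourfold down, day 3 is twentyfold down and day 4 is forty-eightfold down. Subtracting a background of 20 barely moves any of these. What I need to establish is whether counts really track miR-302a per microgram closely enough to trust the crossing.

Normalization comes first. The positive controls are synthetic targets that correct for hybridization and reading efficiency, and they know nothing about input or ligation. Here, though, every sample gets 100 ng of intact RNA and the ligation controls pass. Total RNA per cell may well change as the cells stop dividing and become neurons, but the criterion is defined per microgram, so that change belongs in the answer. Scaling to total miRNA counts would actually be worse, because the miR-302 family makes up so much of the starting pool.

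The probe could also pick up some miR-302b, c or d, which are close in sequence. Those come from the same primary transcript and should fall together, and a steady contribution from anything else would make the decline look smaller. To rescue day 2, such a signal would have to supply about 4,000 counts, which is hard to square with only 500 remaining on day 4.

Then there is what else ends up in the lysate. Matrigel is a mouse tumour extract, but any RNA from a thin coating is trivial beside that of the cells. Poorly induced iPSCs could keep expressing miR-302a, yet they would be in the chromatin harvest too, and the criterion concerns the whole culture. With four independent inductions agreeing tightly, I see no sign of erratic induction.

Day 3 would need a twofold error to fail, and day 2 a two-and-a-half-fold error to pass. Nothing here plausibly supplies either. I'm booking the chromatin harvest for day 3, at the same interval after doxycycline as the RNA samples, and I'm confident in that choice.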